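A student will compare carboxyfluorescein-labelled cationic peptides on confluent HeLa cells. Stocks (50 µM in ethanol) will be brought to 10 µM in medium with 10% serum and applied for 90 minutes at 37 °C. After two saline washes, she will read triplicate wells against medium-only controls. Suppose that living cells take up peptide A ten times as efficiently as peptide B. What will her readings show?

I start with what a wash-and-read uptake assay relies on: living cells whose intact membranes decide what gets in and stays in. Will these cells qualify? Going from 50 µM to 10 µM is only a fivefold dilution, so the medium will contain 20% ethanol, roughly 3.4 M. Cells usually tolerate about 1% or less. I might otherwise wonder about toxicity from the peptides, but 90 minutes in this much solvent at 37 °C should permeabilise and kill most of the cells regardless, and serum will not protect them.

Both cationic peptides can then enter freely and bind nucleic acids and other anionic material, which two saline washes will not reliably clear. Some cells will also detach. Medium-only controls will reveal none of this. Surface-bound peptide can inflate readings on healthy cells too, but here that is secondary.

I therefore expect fluorescence above background for both peptides, probably much closer together than tenfold and variable with cell loss. It will reflect binding to dead cells, so even the ranking could be wrong. She should prepare aqueous stocks, or stocks of at least 2 mM to keep ethanol at 0.5% or below, include a matched vehicle control, remove surface peptide with trypsin or heparin, and measure only cells that exclude a viability dye.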